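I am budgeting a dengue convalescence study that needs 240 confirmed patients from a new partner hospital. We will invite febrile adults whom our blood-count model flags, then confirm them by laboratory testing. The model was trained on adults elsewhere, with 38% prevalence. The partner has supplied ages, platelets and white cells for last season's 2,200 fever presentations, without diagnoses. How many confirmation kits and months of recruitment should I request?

Both figures depend on how much dengue the partner really sees, so fund a diagnostic pilot first. Estimating prevalence from those blood counts by expectation-maximisation can mistake other hospital differences for extra cases. If the expected case supply is a fifth too high, recruitment takes about a fifth longer than planned. Summing unadjusted probabilities is also unsafe, because it leans towards your original 38%.

1. Test about 400 consecutive eligible adults, flagged or not. The positive fraction π will have a 95% margin of about five percentage points.

2. From those same patients, calculate s, the fraction of confirmed cases flagged, and v, the fraction of flagged patients confirmed. Choose the flagging threshold locally, as its old performance may not transfer.

3. Request 240/v kits, plus those for the pilot and repeats.

4. With M eligible presentations monthly and a consent fraction c, allow 240/(Mπsc) months.

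Repeat the calculations with the lower confidence limits for π, s and v to size your contingency. Dengue is seasonal, so revisit the forecast if recruitment extends beyond the season you sampled.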